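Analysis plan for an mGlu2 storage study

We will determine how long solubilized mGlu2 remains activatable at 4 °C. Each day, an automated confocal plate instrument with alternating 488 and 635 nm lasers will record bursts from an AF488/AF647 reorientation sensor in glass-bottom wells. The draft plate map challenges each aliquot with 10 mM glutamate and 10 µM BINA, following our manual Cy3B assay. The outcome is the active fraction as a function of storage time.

The plate map will be amended to 1 µM BINA before acquisition. This instrument excites the donor at 488 nm, where BINA adds background fluorescence. Retaining 10 µM could conceal bursts and distort every daily estimate beyond what subtraction can repair. The reduced dose is expected to preserve both burst detection and full reorientation in 10 mM glutamate. A stock at one tenth the strength will keep solvent unchanged.

Because support for the optical effect is qualitative and limited to one setup, every plate will include protein-free wells with and without BINA. We will require rates well below the reciprocal of the maximum interphoton time. For each condition and channel, the matching rate multiplied by burst duration will be deducted from the counts.

Saturation will be checked in fresh and stored receptor by comparing 1 and 10 µM on the Cy3B reorientation sensor. Closure will not serve, as glutamate largely produces it unaided. If no dose passes both checks, we will adopt a redder donor. Otherwise, we will plot corrected active fractions against time and report the dose.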